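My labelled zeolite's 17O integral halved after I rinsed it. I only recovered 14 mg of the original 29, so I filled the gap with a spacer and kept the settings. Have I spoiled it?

No, nothing here suggests you've spoiled it. You have 14 mg out of 29, or 48% of the sample, so with the same settings you should get about half the integral. The signal per milligram is essentially unchanged, which means the label survived the rinse as far as this measurement can tell.

To confirm it, divide each integral by its sample mass and number of scans, then overlay the spectra scaled to the same height. Matching positions and lineshapes are good evidence that the oxygen environments are unchanged. I wouldn't read anything into a difference of 10% or so, because the zeolite's water content affects the weighing and the coil is more sensitive at its centre than at its ends.

For the next run:

- Keep the powder centred in the coil, ideally with a spacer at each end, so that it sees the strongest and most uniform RF field.
- Retune and match, since the rotor contents have changed, but keep the same recycle delay and pulse settings for comparison.
- Allow about four times as many scans if you need the original signal-to-noise ratio, because it grows only with the square root of the scan count.
- Store the sample dry and sealed, as framework oxygen in zeolites can exchange with ordinary water even at room temperature.

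The missing 15 mg is probably on the filter or glassware, or suspended as fines in the washings. If you still have those, spin them down promptly and dry the solid, keeping it separate until you've checked it. Next time, rinse briefly in a single preweighed centrifuge tube and dry the powder in that tube, which avoids most transfer losses.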